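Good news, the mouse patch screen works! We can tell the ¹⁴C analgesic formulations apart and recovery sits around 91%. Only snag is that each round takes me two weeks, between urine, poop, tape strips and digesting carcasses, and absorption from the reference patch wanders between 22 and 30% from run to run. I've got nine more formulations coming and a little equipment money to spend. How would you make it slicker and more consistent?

I'd spend the money on Franz diffusion cells, rank the nine formulations on excised skin, and take only the best two or three into mice. A run takes about three days, with no excreta or carcasses.

1. Get 12 cells with a heated stirrer if you can. That takes two formulations plus the reference at four cells each. Use skin from your usual strain, sex and age, spreading each donor across formulations.

2. Hold the skin surface at 32°C and reject damaged pieces by electrical resistance or water loss. Punch patches to one size, apply them with fixed pressure, and count three spares per batch to establish the real dose.

3. Use degassed PBS at pH 7.4 as receptor fluid, adding about 4% albumin if the drug is poorly soluble. Keep concentrations below a tenth of saturation and check for bubbles under the skin.

4. Sample at about 1, 2, 4, 8 and 24 hours, extending to your wear time if needed. Then count the patch, wash, tape strips and digested skin, aiming for 90 to 110% recovery.

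5. Start with the reference and your best and worst known formulations. If the ranking matches the mice, carry on, even if the absolute values differ. Report everything as a ratio to the same run's reference to cancel shared drift.

Your 22 to 30% spread is fairly ordinary for skin. The likeliest contributors are patch contact, clipping damage and hair cycle, so clip a day ahead and use mice around seven to eight weeks old, when back skin is usually in its resting phase.

If the cells don't reproduce your ranking, stay with mice and screen on drug lost from the patch, subtracting what remains in the wash and application site. Check that shortcut against your existing data first, since subtraction magnifies dosing errors. For the finalists' full balances, pool each animal's excreta by type and its tape strips after the first two. If you need absolute absorption figures, trap expired air in the first of those runs, since any of the missing 9% exhaled as CO₂ counts as absorbed.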